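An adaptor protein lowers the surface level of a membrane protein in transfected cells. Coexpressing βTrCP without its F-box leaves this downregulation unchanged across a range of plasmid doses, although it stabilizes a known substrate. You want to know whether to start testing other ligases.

Keep βTrCP as a candidate. This construct can rescue one substrate yet miss another dependent target at every dose, though how often is unknown. Knock out βTrCP1 and βTrCP2 together, sequence every allele, and restore each separately, since they may not be interchangeable. In each line, divide surface signal without adaptor by signal with it. Dependence drives this ratio toward one in the knockout, and the relevant paralog restores it. Also compare wild-type adaptor with its ligase-binding mutant. Their difference should vanish and return accordingly, unless the mutation disturbs other partners too.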